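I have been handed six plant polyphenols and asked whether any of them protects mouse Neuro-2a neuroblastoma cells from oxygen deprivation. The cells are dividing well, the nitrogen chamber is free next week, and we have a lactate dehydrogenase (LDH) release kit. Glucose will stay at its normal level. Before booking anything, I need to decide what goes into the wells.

Serum-free medium would lower my background, but it could abolish the injury, apparently because resting cells spend less ATP making protein. I'll skip starvation, keep 10% serum in the deoxygenated medium and subtract matching cell-free blanks. Any polyphenol that slows translation will probably look protective, so I'll measure protein synthesis for hits.

This effect is known from one human line, and results elsewhere are mixed: cutting serum increases hypoxic death in some non-neuronal tumour lines. I'll first pilot hypoxia and normoxia, with and without serum, at 24, 48 and 72 hours.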